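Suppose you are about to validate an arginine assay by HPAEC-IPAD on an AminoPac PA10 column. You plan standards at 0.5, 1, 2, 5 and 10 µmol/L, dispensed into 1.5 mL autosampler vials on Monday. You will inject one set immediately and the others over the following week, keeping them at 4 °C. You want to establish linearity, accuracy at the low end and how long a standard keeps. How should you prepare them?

Most of you would reach for new glass, and if you worried at all, it would be about losing arginine to the wall. But unwashed glass adds signal. Arginine is barely retained on this column, and the glass gives a peak in the same early position, even with pure water.

Think of roughly 0.6 µmol/L of apparent arginine on Monday and about 2.4 a week later. Your lowest standard starts out with about double its proper signal. By the end, your 5 µmol/L standard reads about half too high. The calibration may still look straight, because a similar addition to every vial mainly raises the intercept, but that intercept keeps moving.

So first, put every standard, blank and later sample in polypropylene. Water in those vials gives just a slight negative signal, which stays steady through a refrigerated week.

Second, test any glass you hope to use. We know this behavior for one supplier's products, and we can't say how far it extends to other makers, lots or deactivated glass. Inject pure water from glass and polypropylene, fresh and after seven days, alongside your lowest standard. If there is no peak at arginine's position, that glass can stay.

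Third, if there is a glass-only peak that matters against that standard and you still need glass, soak it in detergent for 12 hours, rinse thoroughly with pure water and dry at 80 °C. Then repeat both blanks.

Is that sure to work? For washing, no. It removes the peak from fresh blanks, but we don't know that it stays away during storage. Polypropylene does avoid this vial peak over the week, though it can't remove anything overlapping that a real sample brings with it.

Your validation depends on week-old standards, so make them in polypropylene, and admit glass only after both its blanks pass.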